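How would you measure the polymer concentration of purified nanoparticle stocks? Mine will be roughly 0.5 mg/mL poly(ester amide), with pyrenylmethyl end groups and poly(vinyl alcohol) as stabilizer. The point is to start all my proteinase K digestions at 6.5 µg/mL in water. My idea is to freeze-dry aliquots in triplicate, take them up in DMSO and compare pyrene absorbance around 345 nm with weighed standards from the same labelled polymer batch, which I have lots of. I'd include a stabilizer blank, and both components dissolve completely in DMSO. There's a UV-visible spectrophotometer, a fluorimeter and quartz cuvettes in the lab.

Weighing the dried particles would count poly(vinyl alcohol) along with the polyester amide, so a signal specific to the labelled polymer makes sense. What I need to know is whether pyrene stays proportional to polymer mass between the stock and the cuvette.

Material lost during purification doesn't matter, because the aliquots come from the purified stock. Preferential loss of short chains could shift the label content per milligram, but water-insoluble chains with hydrophobic ends have little reason to leave the particles, and nothing here suggests appreciable fractionation. Freeze-drying removes water while the polymer and its attached label stay behind. Even if an occasional ester hydrolysed in the aliquot, the pyrene would remain in the vial and absorb much as before. Proteinase K enters only afterwards, so digestion cannot affect this measurement.

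Next comes dissolution, where undissolved residue could hide polymer or scatter light. Both components dissolve completely in DMSO, which rules that out and puts the pyrene in the same environment as in the standards. Using the same labelled batch also cancels the degree of end labelling and the molecular weight, so I need neither an assumed extinction coefficient nor complete functionalization. With plenty of polymer, the standards can be weighed accurately.

At the cuvette, DMSO and quartz both transmit well at 345 nm, and the blank covers any small stabilizer contribution. Pyrene absorbs strongly: for illustration, one label per 20,000 g/mol at 0.5 mg/mL gives 25 micromolar and an absorbance near one. The standards will show the working range. The fluorimeter would offer sensitivity I don't need while introducing oxygen quenching and excimer effects.

Finally, 6.5 µg/mL is reached by roughly a 77-fold dilution of a measured stock, so I never have to quantify that low concentration directly in water. Triplicates will show the scatter from sampling and drying.

I would go ahead exactly as proposed, reading the redissolved aliquots against the same-batch standards and calculating each digestion's dilution from its stock's mean concentration.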